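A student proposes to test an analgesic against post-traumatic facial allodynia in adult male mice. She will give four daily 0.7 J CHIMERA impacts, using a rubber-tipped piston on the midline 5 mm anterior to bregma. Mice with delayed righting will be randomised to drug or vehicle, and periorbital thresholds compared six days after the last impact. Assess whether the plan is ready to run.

Model answer. The plan admits subjects on a general sign of injury and assumes that a particular symptom will follow. Such a sign is a poor guarantee when it appears wherever the injury is delivered, but the symptom depends on location.

Her entry criterion detects loss of consciousness, whereas her drug needs trigeminal sensitization to act upon. At the proposed site, vehicle-treated mice will probably have almost normal thresholds. With little to reverse, an effective analgesic could be declared useless.

The plan needs revision. At this energy and schedule, impacts over bregma produce periorbital allodynia, but those about 5 mm anterior leave thresholds near sham, and righting is similarly delayed in both. This rests on small groups tested at one time, so it does not show that anterior impacts are painless.

She should centre the impacts over bregma, fix the head using external landmarks, and verify contact with an inked piston. A pilot against shams should establish the threshold drop on her rig, and she should size the drug comparison from that drop.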